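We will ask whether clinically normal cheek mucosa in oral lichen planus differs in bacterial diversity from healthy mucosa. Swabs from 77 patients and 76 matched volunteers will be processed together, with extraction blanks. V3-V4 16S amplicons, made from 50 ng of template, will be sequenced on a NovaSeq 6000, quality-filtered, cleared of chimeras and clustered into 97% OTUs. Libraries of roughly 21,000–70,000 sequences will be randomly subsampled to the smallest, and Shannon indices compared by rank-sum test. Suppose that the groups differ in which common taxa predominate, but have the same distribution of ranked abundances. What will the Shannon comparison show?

Let's start with the formula. Shannon diversity is minus the sum of p ln p, so it depends on the proportions and ignores which taxon holds each one. Matching ranked abundances give matching indices.

Now suppose we found a convincing difference despite clean blanks. Working backwards, subsampling is an unlikely culprit, because 21,000 reads captures Shannon diversity well and both groups get the same depth. What the blanks cannot see is taxon-specific distortion. Lysis, 16S copy number and primer matching vary between taxa, and 97% clustering merges close relatives, notably oral streptococci. Changing the dominant taxa could therefore change measured evenness. To matter, those biases would need to line up across patients and shift the index by roughly half the between-person standard deviation. That is possible with a wholesale replacement, but less likely when common oral taxa trade places and the biases run in both directions.

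We should expect overlapping Shannon distributions, similar medians and a nonsignificant rank-sum test, apart from the usual 5% chance of a false positive. That would not mean the communities are the same. To see the change in predominant taxa, we would use Bray-Curtis distances with PERMANOVA, followed by taxon-level comparisons.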